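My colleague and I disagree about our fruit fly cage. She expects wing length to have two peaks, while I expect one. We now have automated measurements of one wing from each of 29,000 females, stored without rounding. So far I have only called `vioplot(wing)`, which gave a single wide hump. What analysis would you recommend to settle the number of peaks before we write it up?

Run Hartigan's dip test first, using `diptest::dip.test(wing)`. A small p-value is evidence against one peak and takes precedence over your hump. With its defaults, `vioplot` can smooth away the valley between equal groups around 2.5 within-group standard deviations (SD) apart, even with this many flies.

Then locate any peaks using `DataVisualizations::MDplot`, with `geom_violin` for comparison. Superimpose a normal curve whose centre is the median and whose SD is IQR/1.349. Shoulders or a plateau would favour a mixture without settling it. Before believing a feature, consult the quantiles, range and D'Agostino's skewness test, since density plots can also invent bumps.

Finally, measure your sensitivity, as that 2.5 is only a guide for equal Gaussian groups. Generate samples of 29,000 from one group and from pairs 2 to 3 SD apart, and repeat the test about 100 times for each.

Report the test and plotting function. A negative outcome means "no evidence of multimodality" at the separation you could detect. Two closer groups could still share the cage.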